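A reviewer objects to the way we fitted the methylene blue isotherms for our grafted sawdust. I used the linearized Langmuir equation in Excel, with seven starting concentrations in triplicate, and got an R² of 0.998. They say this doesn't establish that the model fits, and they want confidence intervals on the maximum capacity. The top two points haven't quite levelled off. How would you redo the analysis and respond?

The reviewer is right, and I would refit by nonlinear regression. The usual plot of Ce/qe against Ce has Ce on both axes, so R² can be excellent even when the model fits poorly.

1. If possible, add two or three higher concentrations, up to about three times your present maximum, repeating one existing level as a check. Without a plateau, the capacity is an extrapolation.
2. Fit qe against measured Ce using all individual replicates, with your linear estimates as starting values. Use R or Origin, since Excel's Solver gives no intervals, and weight the fit if scatter grows with uptake.
3. Report both parameters with 95% profile likelihood intervals. If the triplicates were repeat readings of one flask, fit their means instead.
4. Fit Freundlich and Sips with the same weighting, and compare residual plots and AICc. Independent replicates also allow a lack-of-fit test.

You could then reply: "We agree and have refitted the untransformed data by nonlinear regression. The Langmuir capacity is [value] mg/g (95% CI [limits]). Residuals and model comparisons are now included."

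If you cannot add measurements and the interval is wide, say that saturation was not reached, give the highest measured uptake, and label the fitted capacity as extrapolated.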